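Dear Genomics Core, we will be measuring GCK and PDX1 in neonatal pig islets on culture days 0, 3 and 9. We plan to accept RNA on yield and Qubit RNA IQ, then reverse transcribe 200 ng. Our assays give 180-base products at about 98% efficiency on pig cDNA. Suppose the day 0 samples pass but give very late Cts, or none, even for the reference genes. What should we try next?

Dear colleagues, most people would redesign the primers, but your efficiencies give no reason to. We would look at the entry test, which judges fitness through a proxy. When material passes such a test and then fails in use, the test may be blind to the defect, and repeating it will only repeat the reassurance.

Your proxy is a dye signal, while your assays need unbroken stretches of template. Fresh isolates tend to yield heavily fragmented RNA, probably owing to RNase from acinar cells that largely disappear by day 3. If you forced a signal by adding more input, you could end up with a falsely low baseline and an apparent induction of both genes.

In this tissue, an acceptable IQ can accompany badly degraded, poorly amplifying RNA. The evidence is limited, but the score cannot clear your samples without validation against electrophoresis. Presume degradation on day 0, when the RNA integrity number (RIN) is typically about 2. Moving to day 1, at about 3, is unlikely to rescue you.

Please send us aliquots from all three days for the Bioanalyzer, preferably before making any cDNA. We want comparable RINs, ideally 7 or above. Then plot raw reference-gene Ct against RIN at your fixed 200 ng. If breakage is responsible, the late samples should cluster at low RIN. Exclude those below 5, and make day 3 the baseline if day 0 is lost. Should day 0 be indispensable, use shorter amplicons and label those results exploratory.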